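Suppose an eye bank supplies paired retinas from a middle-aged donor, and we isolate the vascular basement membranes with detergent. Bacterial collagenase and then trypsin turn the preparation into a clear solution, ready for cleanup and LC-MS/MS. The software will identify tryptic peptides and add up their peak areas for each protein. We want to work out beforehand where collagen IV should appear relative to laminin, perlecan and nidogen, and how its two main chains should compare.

Carry the whole solution into desalting, and base the prediction on every domain it contains. The reasoning follows from the way peptides become signal.

Each collagen IV chain has a long helical region and a globular NC1 domain. Collagenase chops the helix into pieces that a tryptic search largely overlooks. Stopping the argument there predicts a minor hit.

However, NC1 resists collagenase and remains available to trypsin. A protein's area is approximately its number of copies multiplied by the summed response of its detectable peptides. Losing helical peptides shortens that sum, but every chain still supplies one NC1 domain. An abundant protein can thus combine low coverage with high area. This mechanism is plausible but unproven, so map your intense peptides to see where they originate.

Now define share as 100 × protein area / total matrix area, excluding cellular proteins. In practice, combined collagen IV contributes around a sixth, well above nidogen though not necessarily above laminin.

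Finally, the main trimer contains two α1 chains and one α2. Similar responses then imply areas near 2:1, which provides a rough check.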